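Why might waiting longer give you less to see? Researchers classify genes by asking whether a protein synthesis inhibitor prevents their induction. Some transcripts are suppressed at first and then catch up, probably through stress signalling and loss of feedback repressors. A late sample wrongly suggests that the inhibitor never affected them.

Immunologists staining monkey blood cells for interferon face a related problem. They see only what remains inside the cell, so they block secretion. If the block comes after a brief response has passed, the interferon has already left, and the cells look unresponsive. In both assays, continuing activity wipes out an early signal.

Users should keep this in mind for requests like the following.

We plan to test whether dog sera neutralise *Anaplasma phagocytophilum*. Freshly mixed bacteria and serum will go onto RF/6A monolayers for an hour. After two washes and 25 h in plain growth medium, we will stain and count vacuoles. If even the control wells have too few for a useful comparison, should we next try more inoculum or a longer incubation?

Try neither yet. The serum acts in the first hour, but is judged a day later, after the cultures have had time to lose the evidence. Like the recovered transcripts, the final count need not reflect the initial effect, and like interferon, the bacteria can leave the cell before staining. Sparse controls could make you reject a perfectly good inoculum.

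Vacuoles in RF/6A cells start to empty at about 18 h, leaving counts around fourfold low by 26 h. Waiting longer only mixes in more secondary infections. Borrow the immunologists' remedy of closing the exit in time, though here the target is bacterial protein synthesis, which release requires. At 16 h, add chloramphenicol to 105 µM in serum and control wells alike, and leave it until fixation at 24–26 h. Adjust the inoculum only after that, aiming for fewer than 50 vacuoles per 40× field.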